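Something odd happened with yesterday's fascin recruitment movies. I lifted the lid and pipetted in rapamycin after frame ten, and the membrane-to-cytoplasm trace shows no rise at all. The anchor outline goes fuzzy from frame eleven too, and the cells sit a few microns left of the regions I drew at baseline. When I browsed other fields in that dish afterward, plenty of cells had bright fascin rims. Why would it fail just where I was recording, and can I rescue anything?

You most likely nudged the dish when you lifted the lid or pipetted. A sideways jump and a fuzzy anchor at frame eleven point to a shift in both position and focus, so your regions stopped sampling the membrane. The bright rims elsewhere suggest recruitment worked, provided they weren't there before rapamycin.

To rescue the movie, register the anchor channel in Fiji using translation only and apply the same shifts to fascin, or simply redraw the regions from frame eleven. Subtract background and recalculate the ratio. Then compare line scans across the edge in both channels. Since both blur similarly, fascin rising relative to the anchor after the jump supports recruitment. Registration cannot restore focus, though. If you took z-stacks, pick the matching plane and you may recover the kinetics. With a badly blurred single plane, treat the result as qualitative. Any images you saved of other fields can serve as endpoints against untreated cells.

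If the corrected trace stays flat, look at whether cytoplasmic fascin gradually dims after the jump, beyond normal bleaching, as depletion often survives modest defocus. If it doesn't, the drug may have reached that field late through poor mixing, or those cells may have had too little anchor for their fascin level. Compare their expression with that of the cells with rims.

Next time, clamp the dish, remove the lid before baseline and engage hardware autofocus. Add prewarmed medium containing rapamycin gently without touching the dish, for example 500 µl at 500 nM into 2 ml for 100 nM final, since a larger volume mixes better. Record several positions with three to five z-planes each. Rehearse once with plain medium, and if the field still jumps, deliver through tubing taped to the stage.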